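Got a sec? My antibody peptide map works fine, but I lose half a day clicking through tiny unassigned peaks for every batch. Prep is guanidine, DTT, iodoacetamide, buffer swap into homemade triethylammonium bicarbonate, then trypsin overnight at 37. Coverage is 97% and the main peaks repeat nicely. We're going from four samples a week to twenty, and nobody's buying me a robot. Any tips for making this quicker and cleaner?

The biggest saving is to identify those peaks once and stop reviewing them individually. Run a few good batches through an error-tolerant search, then save the recurring masses and retention times, including unknowns, in Skyline or your vendor software. Digest a reference antibody with each batch and review only peaks that are new or changed, starting at about 0.5% of the parent peptide and a threefold change, unless your specifications require tighter limits.

Next, shorten the digest, since overnight at alkaline pH promotes deamidation and nonspecific cleavage. Try trypsin/Lys-C at 1:20 for four hours in 50 mM Tris, pH 7.5, then acidify. If you see extra +57.021 peaks, limit iodoacetamide to 30 minutes in the dark and quench with DTT.

Switching to Tris also removes a possible source of clutter, because even fresh triethylamine can carry acetaldehyde, which adds 26.016 Da to peptide N-termini. The amount may be small at buffer concentrations, so check by searching your existing files with that shift as a variable N-terminal modification. If it's there and you need a volatile buffer, use fresh ammonium bicarbonate.

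For twenty samples, a 96-well spin desalting plate, a multichannel pipette and frozen reference aliquots will do much of a robot's job. Compare the old and new preps on one sample before building the library, and keep overnight digestion, at the lower pH, if coverage or missed cleavages get worse.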